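In macaque deep gray matter at 3 T, ultrasound-induced blood-brain barrier openings can be hard to see on post-gadolinium MPRAGE, so relying on that scan alone risks missing them. The same openings can appear as distinct bright foci on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE). This advantage rests on limited visual comparison in the striatum on a Siemens Prisma, and better outline accuracy isn't established. Results also differ between labs, and sequence tuning and injection timing may change the outcome.

Turbo spin echo darkens flowing blood, which may help separate leaked gadolinium from gadolinium still in vessels. Alternatively, SPACE may simply respond more strongly to low concentrations in tissue.

By default, add SPACE alongside your usual post-contrast scan, at the cost of extra scan time. Use TR 700 ms, TE 6.4 ms, 0.5 mm isotropic voxels and a 128 × 128 × 96 mm field of view. A workable schedule is to acquire anatomical and any oxygenation scans first, then inject gadolinium at 0.2 mL/kg about 2.5 hours after sonication. Confirm that this volume gives the right dose for your agent's concentration, and keep the injection-to-scan delay fixed.

Register the image to the anatomy and outline the enhancement by hand, searching along the beam path. Slow veins can stay bright and capillary blood is not reliably suppressed, so inspect foci in three planes and against the unsonicated side.

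Before switching, check SPACE against your usual sequence in two to four planned sessions, at matched resolution and similar duration, alternating the order. Compare target-versus-mirror contrast-to-noise, blinded outlines and false foci on the unsonicated side. If the winner follows scan order, give both the same delay after injection and compare again.

MPRAGE remains right for pre-contrast anatomy and registration. Your usual T1 scan is also enough to confirm an opening that is obvious against a pre-contrast image and clear of vessels. Measuring permeability or gadolinium concentration requires dynamic imaging or T1 mapping.

If SPACE wins in both orders, adopt it for outlining. If it ties or loses, keep your usual sequence, with pre-contrast subtraction and vessel masking as needed.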